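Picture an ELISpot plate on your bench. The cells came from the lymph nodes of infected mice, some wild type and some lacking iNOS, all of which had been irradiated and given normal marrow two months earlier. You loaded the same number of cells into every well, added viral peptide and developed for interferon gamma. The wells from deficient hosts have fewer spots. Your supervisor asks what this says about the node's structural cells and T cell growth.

The quick answer, that stromal iNOS helps T cells multiply, could have the biology backwards. Each spot descends from a precursor that first had to reach the node and stay there. Irradiated hosts lacking iNOS can fail at this trapping, even though the untransplanted knockout manages it well. Loading equal numbers into wells cannot undo unequal priming in the animal.

So go back to the cell yields you recorded before plating. You need the same nodes from uninfected mice of each chimera type, and from infected and uninfected mice of both genotypes that were never irradiated. In each group, subtract the mean log yield without infection from the mean log yield with it, and exponentiate. That is the fold swelling. Confirm it with bystander counts by flow, and put confidence intervals on the differences between groups.

With similar swelling, convert spots to responders per node and compare the pattern with intact mice. With swelling near onefold in deficient hosts alone, tell your supervisor the experiment cannot decide. This defect rests on little evidence and its mechanism is unproven, which is why you measure it yourself.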